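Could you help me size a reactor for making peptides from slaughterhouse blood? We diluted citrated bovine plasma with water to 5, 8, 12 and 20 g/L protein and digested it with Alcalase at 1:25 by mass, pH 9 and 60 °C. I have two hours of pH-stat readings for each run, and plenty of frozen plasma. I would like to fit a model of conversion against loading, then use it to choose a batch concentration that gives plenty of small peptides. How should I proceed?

The usual approach is to fit these curves with a substrate inhibition term, but your dilutions changed salts and anticoagulant along with protein. Plasma's dialysable components can lower the measured degree of hydrolysis (DH) by a third to a half, and your model would blame the protein. Even at 5 g/L, expect to lose about a third, possibly because dilution leaves the contaminant per unit of enzyme unchanged. Collect new curves before fitting anything.

1. Reserve some untreated plasma. Dialyse the rest cold against distilled water, using a cutoff near 14 kDa.
2. Replace the water until its conductivity stays close to that of fresh water, around 1 µS/cm.
3. Assay protein again, since dialysis alters its concentration. Base every dilution and Alcalase dose on the new figure.
4. Digest both preparations at 5 and 20 g/L at least, adding your intermediate loadings for the fit.
5. Calculate DH (%) = 100 × V × N / (m × α × h). Here V is mL of base, N is its normality, m is grams of protein, α is 0.992 under your conditions, and h is 8.3 meq/g.
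6. Compare both levels and slopes, and verify any gap with a free amino group assay. A slope that vanishes after dialysis does not justify a substrate inhibition term.
7. Stop further digests at a common DH and compare their size distributions. Lower loading may give a larger share below 3 kDa even when DH is equal.

Size the reactor from the preparation you will actually feed it. If the plant cannot desalt, the untreated curves apply, and the gap shows what you are giving up. The evidence covers only one enzyme and one plasma source, so use your own paired runs for design values. Naming citrate as the cause would require adding it back to dialysed plasma.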